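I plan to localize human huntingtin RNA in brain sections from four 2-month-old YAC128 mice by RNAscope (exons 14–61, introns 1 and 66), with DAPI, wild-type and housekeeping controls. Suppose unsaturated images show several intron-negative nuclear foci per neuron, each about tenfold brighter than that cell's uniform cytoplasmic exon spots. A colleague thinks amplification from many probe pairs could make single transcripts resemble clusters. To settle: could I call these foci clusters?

Consider what one transcript goes through. It is transcribed, spliced, fixed in place, exposed by protease and then decorated with probe pairs and amplifiers. Your colleague is right that this makes one molecule a bright spot, but the cytoplasmic molecules receive the same treatment, so their uniform spots already show how bright a single transcript is.

For a nuclear molecule to be ten times brighter, it would need about ten times as many working probe pairs. That would require cytoplasmic transcripts to be consistently about 90% masked while nuclear ones were fully exposed. After protease treatment this is unlikely, and nuclear access is, if anything, usually poorer.

The RNA might instead have been caught at its transcription site, where nascent copies accumulate. Such sites should carry intron signal, however, and several intron-negative foci per nucleus fit that poorly, provided the intron probes detect signal elsewhere in the sections.

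So yes, with clean wild-type controls, you can call them nuclear clusters of human huntingtin RNA, apparently spliced at the introns tested. Confirm in z-stacks that they lie within the DAPI volume. Report them as roughly ten times single-spot intensity rather than exactly ten molecules, because amplification is only approximately proportional, and avoid implying that the RNAs bind one another.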